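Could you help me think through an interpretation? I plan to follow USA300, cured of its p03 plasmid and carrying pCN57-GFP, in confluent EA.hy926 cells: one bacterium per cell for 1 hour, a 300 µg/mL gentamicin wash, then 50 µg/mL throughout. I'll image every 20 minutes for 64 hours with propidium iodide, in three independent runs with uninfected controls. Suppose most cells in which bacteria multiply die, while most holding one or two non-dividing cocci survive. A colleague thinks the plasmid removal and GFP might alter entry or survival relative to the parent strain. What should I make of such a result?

If this experiment misled you despite clean uninfected controls, the fault would have to lie in something those wells lack: the labelled bacteria, or what you infer from their fluorescence.

Your colleague's concern is possible in principle, since GFP has a metabolic cost and curing can pick up incidental mutations. But p03 is essentially a resistance plasmid, usually removed so that erythromycin selection can be used, while the main determinants of entry and intracellular killing, including fibronectin-binding proteins and agr-regulated toxins, are chromosomal. More importantly, you are comparing dividing and non-dividing bacteria of the same strain. A modest fitness cost might shift the proportions or timing, but is unlikely to create the association with cell death. A serious defect such as loss of agr also fits poorly with bacteria that multiply and kill their hosts. Comparing haemolysis and intracellular CFU with the parent would be enough if you want to extend the actual frequencies to it.

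The likelier route to a wrong conclusion is calling every green, non-dividing coccus a live persister. GFP can outlast viability, and propidium iodide here reports on the host membrane, so it won't reliably identify dead bacteria inside an intact cell. Gentamicin also accumulates slowly in endosomes over 64 hours and may help arrest or kill them. This could apply to a sizeable share of those cocci, but it affects what you call them without undoing the observed difference in host fate.

I would take the result as showing that intracellular multiplication is associated with host cell death, whereas cells carrying one or two non-dividing cocci usually survive the observation period. That pattern very probably holds for the parent too, and the strain modifications are no reason to change the plan. If you also want to claim that the quiet cocci are alive, sort those surviving cells, lyse them and plate the lysate.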